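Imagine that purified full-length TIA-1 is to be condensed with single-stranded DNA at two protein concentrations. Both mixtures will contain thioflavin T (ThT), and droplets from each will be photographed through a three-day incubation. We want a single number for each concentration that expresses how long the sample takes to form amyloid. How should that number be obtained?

Measure the fluorescence of the whole sample, starting at mixing. The reason is that a clock must change as fibrils form. In this system bulk ThT signal does, whereas droplet shape and visible brightness do not. Why the droplets fail to brighten is unknown, and the derivation needs no explanation of it.

Each reading includes background from dye and DNA, so subtract a matching blank and call the remainder F(t). Fresh droplets already stain, contributing to a starting value F₀ that is no evidence of amyloid. As fibrils form, the signal climbs. If it clearly outgrows the controls and settles at Fmax, the completed fraction of the rise is

f(t) = [F(t) − F₀] / [Fmax − F₀].

The half-time is the time at which f = 0.5. Because f measures light, this need not be when half the protein has converted. For the same reason, fibrils must be verified separately, by negative-stain electron microscopy of fresh and aged material.

Once new fibrils are confirmed, compare the two concentrations by their half-times across independent preparations.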